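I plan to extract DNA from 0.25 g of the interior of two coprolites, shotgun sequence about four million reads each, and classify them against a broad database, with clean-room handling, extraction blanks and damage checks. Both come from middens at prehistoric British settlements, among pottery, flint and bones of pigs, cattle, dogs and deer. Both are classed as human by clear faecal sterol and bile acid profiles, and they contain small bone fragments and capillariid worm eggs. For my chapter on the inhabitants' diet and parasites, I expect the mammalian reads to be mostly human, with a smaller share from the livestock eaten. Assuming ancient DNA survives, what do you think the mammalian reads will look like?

Most of your four million reads will be microbial or unassignable. If 0.1 to 1% were mammalian, you would have 4,000 to 40,000, enough to identify the main contributors. Food DNA is largely degraded during digestion, whereas gut cells are shed all the way to the rectum, so expecting the producer to outweigh the meal is reasonable. Your interior sampling, blanks and damage checks address modern contamination, and leaching from midden bones should contribute little to the core beside surviving faecal DNA.

The prediction therefore rests on who produced the faeces. Dogs were present at these settlements, and middens are where they would scavenge and defecate. Both people and dogs swallow bone fragments, but dogs do so far more, and the calcium phosphate cements their droppings. In damp British deposits, that strongly favours the survival of dog faeces as intact lumps. Capillariid eggs can pass through anything that eats infected offal, so they fit either producer.

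Against this stand your clear lipid profiles. Dogs make little coprostanol, which normally separates them from people, but they readily eat human faeces. Human stool contains several milligrams of coprostanol per dry gram, so one such meal could deliver a hundred milligrams or more. Spread through a few tens of grams of dry dog faeces, that would still give a human-like concentration. Bile acids are a useful second line of evidence, but both species excrete deoxycholic and lithocholic acids, and swallowed ones could shift the proportions too. These durable molecules would survive the passage much better than the accompanying human DNA, while the dog would keep adding its own cells.

A scavenging dog thus accounts for the bone, eggs, preservation and lipids together. A human producer remains possible for either specimen, but my expectation is that the mammalian reads will be mostly dog, with smaller amounts of pig, cattle or other food species and little authentic human DNA.

Go ahead with the sequencing, but assign each producer by competitive mapping to dog, human and livestock genomes, assessing damage for each species, before writing the chapter. If dog dominates, the food remains and eggs will be only indirect evidence of what the inhabitants ate and carried.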